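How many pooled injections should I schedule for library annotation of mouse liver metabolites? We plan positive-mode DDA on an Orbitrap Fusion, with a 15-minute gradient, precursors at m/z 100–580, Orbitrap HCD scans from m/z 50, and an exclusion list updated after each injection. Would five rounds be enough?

Every round will use one lower scan limit for molecules of very different sizes. When an instrument handles only part of a requested range well, repetition reproduces the same blind spot.

Here, extra rounds would select more precursors, but those above about m/z 250 could keep yielding spectra short of large fragments. Annotations would level off, and you might call the remainder unknowns.

On the Fusion, HCD fragments beyond about five times the first mass can be poorly detected, probably because they aren't transmitted efficiently. Not every lab finds this, so test before booking. Run light, middle and heavy standards from 50, 70, 85 and 100, with energy and ion filling fixed, and compare absolute heavy-fragment intensities. If they recover, schedule your rounds with a start near 85, continuing until new matches become rare. Add an injection from 50 for precursors below 250.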